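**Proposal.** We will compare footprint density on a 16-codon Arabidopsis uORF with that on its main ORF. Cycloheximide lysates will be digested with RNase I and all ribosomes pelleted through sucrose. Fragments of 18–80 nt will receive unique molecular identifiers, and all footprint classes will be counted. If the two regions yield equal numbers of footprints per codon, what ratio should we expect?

**Review.** PCR duplicates could distort so small a region, but the identifiers deal with them. Length selection also precedes this comparison, and it can distort a ratio by excluding a class that one region has in excess. A 27–36 nt cut drops the 21–25 nt vacant-A-site footprints that can gather near starts, and so probably shortchanges uORFs. Evidence varies between labs, so users of that cut should check locally.

That bias requires a footprint class to fall outside the window. Your 18–80 nt range holds short footprints, long ones and those of ribosome pairs. Expect a ratio near one, within ordinary sampling and library error, and calculate the per-codon densities as proposed, with no size correction.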